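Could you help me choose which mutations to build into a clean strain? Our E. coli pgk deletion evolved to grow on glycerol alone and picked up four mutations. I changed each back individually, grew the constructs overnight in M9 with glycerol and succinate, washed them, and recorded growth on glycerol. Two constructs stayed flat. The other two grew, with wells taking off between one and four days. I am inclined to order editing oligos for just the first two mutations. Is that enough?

Repeat the assay from precultures in xylose plus succinate before dropping either mutation. Glycerol in your overnights can enrich new mutants that replace the function you removed. They survive washing, so your design could omit something essential.

Xylose feeds the same side of the block by another route. Try 5 to 10 mM, an unoptimized guess, with 40 mM succinate. Start eight separate colonies per construct, wash, and follow each on glycerol for at least five days. This medium is unproven for your strain, so check that the evolved parent still performs. Drop a mutation only if its revertants grow uniformly without new mutations.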